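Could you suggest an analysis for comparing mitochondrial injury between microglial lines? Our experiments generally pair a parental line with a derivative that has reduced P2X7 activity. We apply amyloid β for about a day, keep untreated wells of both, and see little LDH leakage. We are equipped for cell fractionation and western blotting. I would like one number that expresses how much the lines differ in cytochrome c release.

Most people would start by comparing cytosolic bands, but those show only the released protein that stayed inside. Microglia seem to ship cytochrome c out in microvesicles, loading more when P2X7 is active. Your parental line could therefore release more and still look equal or lower, even with little LDH leakage.

Take your number from the mitochondria. Normalize their cytochrome c to VDAC, provided treatment leaves VDAC unchanged. For each line, calculate 100 × (1 − treated/untreated), then report the difference in percentage points with a confidence interval from independent experiments.

Export is not firmly established, so examine every well's medium too. Spin it cold at 800 × g for 10 minutes and return the cells to your harvest. Then spin at 10,000 × g for about 30 minutes. Lyse that pellet, add 1 µg of carbonic anhydrase as a loading standard, and probe for cytochrome c and contaminating mitochondria. If vesicular and cytosolic gains per cell fall short of the mitochondrial loss, test the remaining medium and label your number net depletion.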